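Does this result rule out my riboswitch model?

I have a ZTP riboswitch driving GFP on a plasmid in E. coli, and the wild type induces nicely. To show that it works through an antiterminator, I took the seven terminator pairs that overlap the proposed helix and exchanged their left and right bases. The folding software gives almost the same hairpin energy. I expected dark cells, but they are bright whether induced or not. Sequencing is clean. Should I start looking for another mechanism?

Not yet, because you may have broken the terminator too. Flipped pairs keep their complementarity and GC content, but enough of them can spoil termination even with the U-tract untouched. Four at the loop end can suffice. The cause is unsettled, and a good predicted energy does not exclude it. Here is how to find out.

1. Mark every terminator pair whose 5′ base also belongs to the antiterminator.

2. Starting at the loop end of that stretch, make mutants with one flip, two, three and so on. Make a second set from the other end. Don't skip sizes, since only the two- or three-flip versions may be useful.

3. For each mutant, your existing one and the wild type, make a reporter with the aptamer deleted, including the antiterminator's upstream strand. This is the essential control, because the terminator now has no competitor. Wrecking the U-tract would not tell you why your mutant is bright.

4. Read the full switches with and without induction, alongside the deletions. Calculate readthrough as (F − B)/(C − B). F is the deletion's fluorescence, B comes from cells without GFP, and C comes from a matched reporter with no terminator.

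5. Retain mutants whose readthrough is close to wild type, considering both replicate scatter and the switch's induction range.

Now read each switch beside its deletion. If it is dark in both conditions and terminates normally, that supports your antiterminator. If it is bright and the deletion leaks, the terminator is damaged and your model is unchallenged. If it is bright but the deletion is normal, suspect an unintended fold with upstream sequence. Rest your claim on the smallest locked-off mutants, and check that both sets agree.

The flip counts above come from just one terminator, so let your controls set the limit. If nothing locks off before leakage begins, mutate the antiterminator's upstream strand wherever the aptamer allows.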